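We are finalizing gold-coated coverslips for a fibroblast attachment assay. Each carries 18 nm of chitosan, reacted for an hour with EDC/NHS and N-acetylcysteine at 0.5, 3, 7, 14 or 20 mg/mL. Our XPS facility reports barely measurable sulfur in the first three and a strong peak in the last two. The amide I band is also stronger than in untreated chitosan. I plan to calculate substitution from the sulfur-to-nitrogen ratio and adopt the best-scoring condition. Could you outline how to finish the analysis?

Ranking by sulfur-to-nitrogen ratio assumes that the sulfur belongs to chitosan, which may be false on gold. Excess N-acetylcysteine seems to lift the adsorbed polymer and bond to the metal, so your two best scores may come from stripped coverslips. EDC/NHS alone also increases nitrogen and amide I absorption.

Start with the condition of the layer. Repeat the series at a verified final pH near 6.5, adding controls with buffer alone, coupling agents alone and thiol alone. Obtain dry ellipsometric thickness, and ask the facility to include Au 4f and detailed S 2p scans.

Exclude anything thinner than the buffer control, particularly where gold has increased. Also exclude anything with a gold thiolate component near 162 eV. Examine 7 mg/mL carefully, because a film starts leaving before that component becomes visible. Excluded samples cannot yield a substitution value, even with thiolate subtracted.

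For those remaining, scale total sulfur by its 164 eV area fraction and adopt the concentration where gains first cease. Finally, verify that thickness and thiol survive a week in phosphate-buffered saline at 37 °C.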